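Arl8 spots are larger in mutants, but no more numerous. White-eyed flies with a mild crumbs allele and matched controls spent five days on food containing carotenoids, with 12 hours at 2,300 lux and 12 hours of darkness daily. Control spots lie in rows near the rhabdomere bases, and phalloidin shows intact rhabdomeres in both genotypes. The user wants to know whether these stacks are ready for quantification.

Calling this negative because the counts match would be a mistake, since this allele changes spot size and intensity. False negatives are a concern when flies live in dim light, because both the defect and the normal control rows depend on illumination. These flies had 2,300 lux with dark nights, so that concern does not apply. Quantify as planned. Average size and intensity per stack, divide by the same experiment's control mean, and group stacks by retina for statistics. There is no reason to change the lamps or repeat the exposure.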